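Screening GPCR nanobodies for ligand-dependent cell binding

Nanobodies selected against a nominally ligand-free, detergent-purified peptide GPCR can require a particular antagonist to bind its extracellular face on cells. Staining only ligand-free cells then makes useful clones look like failures or intracellular binders.

In structurally characterized cases, the nanobody reaches into the pocket and contacts both receptor and drug, and its receptor contacts alone are too weak for detectable staining. Why such clones bind nominally empty receptor during selection is unknown. Residual purification ligand or a different conformation in detergent may be responsible, but avidity on yeast could also let weak binders through.

Screen each clone at 250 nM on cells with no ligand, the exact purification ligand, two other antagonists and the agonist, along with ligand-matched, receptor-negative controls. This costs five conditions per clone and can roughly triple the binders detected, with the gain coming from antagonists. Do not substitute an analog for the purification ligand, since changing one functional group can abolish binding. Keep the other antagonists too, because a clone can require a drug it never encountered during selection.

A workable recipe is to preincubate cells with 10 µM ligand in 50 µL for 30 minutes at 4 °C, add nanobody to a final volume of 100 µL, and incubate for one hour. Keep 5 µM ligand in the washes and resuspension buffer, and gate on receptor expression.

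This behavior occurs with human angiotensin II type 1 receptor purified using losartan, among synthetic-library clones enriched for extracellular binding and agonist competition. Do not assume the same gain with other receptors or selections, especially without that enrichment or with a pocket too small for both drug and nanobody loop. Most ligand-dependent clones in this system prefer losartan, but that may reflect its small size rather than its use in purification. The general principle is that a ligand can strengthen nanobody binding, so a negative ligand-free stain cannot tell you which face a clone binds. With a similar receptor, include the panel by default, since the extra wells are cheap.

If a clone stays negative, check that the ligands were saturating and that a known binder stained. Then the first things to try are more nanobody, a bivalent format or permeabilized cells.

Ligand-free staining remains the right pass/fail test when a reagent must bind drug-free cells without further engineering. You also need no panel to assign a clone that already stains intact cells specifically, or whose epitope is directly mapped to the cytoplasmic face. Otherwise, run the panel before discarding anything. Keep clones that give specific signal in any condition, titrate them with and without ligand, and leave the rest unassigned.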